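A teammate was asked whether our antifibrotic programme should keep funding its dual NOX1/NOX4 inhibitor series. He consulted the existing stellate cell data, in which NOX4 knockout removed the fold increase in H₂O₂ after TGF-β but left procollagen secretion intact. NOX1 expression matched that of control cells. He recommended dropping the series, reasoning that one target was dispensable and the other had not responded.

This recommendation could discard the very compounds that would work. Fold changes conceal baselines, and NOX4 knockouts can have elevated resting H₂O₂, maintained by NOX1 at constant expression while the shared subunit p22phox rises. Reports conflict, so he should check these cells before deciding. He needs to compare H₂O₂ / (mg protein × hours) across both genotypes with and without TGF-β, immunoblot p22phox and the other NOX1 partners, and transiently silence NOX1 in the knockout. If peroxide and procollagen induction both fall, dual inhibition remains worth pursuing.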